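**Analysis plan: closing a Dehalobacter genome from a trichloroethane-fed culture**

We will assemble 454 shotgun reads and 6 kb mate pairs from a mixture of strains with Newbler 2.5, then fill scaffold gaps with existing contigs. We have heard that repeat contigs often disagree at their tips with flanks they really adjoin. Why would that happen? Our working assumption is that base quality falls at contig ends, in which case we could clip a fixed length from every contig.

**Expected behaviour.** In such assemblies, a repeat's body often fits several loci while its tip fits only one, and adjacent contigs often overlap without being joined. The probable explanation, which has not been demonstrated, is that Newbler merges reads from several copies and then continues into the flank of one. Poor base quality would not explain a tip that matches well at another locus. Fixed clipping would remove good sequence from some contigs and leave foreign sequence on others, so we will judge tips individually.

**Finding paths.** The 1,000 bases bordering each side of a gap will be queried against all contigs by BLASTN. Local overlaps exceeding 95% identity, with E-values under 1e-10, will be inspected and extended until the flanks connect. Repeats may be used more than once. Depth will serve only as a rough guide, because the mixture has several single-copy baselines.

**Resolving tips.** Each conflicting tip will be queried on its own. It will give way to the unique flank when it matches the flank of another copy and has no support from reads anchored at this gap. Failing that, it could represent a strain variant or the wrong repeat, and both paths will be held for long-insert pairs or PCR. Matching tips will be left alone. The consensus will contain each overlap once.

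**Validation.** We will require pairs across both junctions and inspect clipped reads for a direct join, even where overlaps are perfect. When both arrangements are possible, the insertion will be tested first, since a false deletion can escape mapping. Fills longer than the mate-pair estimate will be examined for a strain lacking the insertion. For short fills, we will map to two copies separated by 50 Ns, where correctly spaced spanning pairs show that a tandem exists somewhere.

**Outcome.** Supported fills will enter the assembly. Unsequenced gaps, short-motif arrays exceeding read length and unresolved ribosomal operons will go to PCR and further sequencing.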